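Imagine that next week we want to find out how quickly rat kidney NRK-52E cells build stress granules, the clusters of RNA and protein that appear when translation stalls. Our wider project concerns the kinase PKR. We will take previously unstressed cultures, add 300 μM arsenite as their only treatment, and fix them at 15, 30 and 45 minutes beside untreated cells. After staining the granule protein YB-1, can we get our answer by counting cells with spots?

Count the cells with granules, using one scoring rule for every coverslip. Decide beforehand what qualifies as a cytoplasmic YB-1 spot, hide the sample labels, and divide the number of positive cells by the number examined.

Now, hearing PKR and this cell line together might remind you of a trap. In NRK-52E cells, the PKR inhibitor C16 at 5 μM stops granules from forming, although phosphorylation of PKR's substrate, eIF2α, does not drop. The nuclear proteins HuR and TIA-1 also move into the cytoplasm. Someone interpreting that experiment needs phosphorylation and HuR measurements with and without drug, plus genetic confirmation of the kinase. Actinomycin D pretreatment and recent recovery from arsenite suppress granules in these cells too.

But look at what our cultures receive. They meet arsenite once, for the first time, with nothing else added. There is no drug effect to interpret and no earlier stress to carry over. So we score the coverslips in the ordinary way and plot the positive fraction against time.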